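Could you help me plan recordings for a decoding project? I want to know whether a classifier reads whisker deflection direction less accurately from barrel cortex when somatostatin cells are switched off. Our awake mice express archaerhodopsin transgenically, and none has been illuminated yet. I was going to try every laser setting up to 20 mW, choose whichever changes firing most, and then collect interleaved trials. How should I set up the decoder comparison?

Change the laser selection first, because your decoder needs a normal cortex as its reference. Suppressing interneurons too strongly can wipe out sensory responses and cause bursting that never resolves. Accuracy could then be equally poor in both conditions, even if these cells normally matter.

Begin by saving spontaneous activity and whisker responses before the laser ever fires. With no deflections, step brief pulses up from very dim, and hold the first setting that clearly lifts population firing. Calculate 100 × (on − off)/off. An increase of 25–100% is a starting guide from auditory cortex that needs reassessing in yours. Transgenic archaerhodopsin may need fairly bright light for a modest effect, so let the spikes decide.

The lasting disruption is an unquantified halorhodopsin observation, and other labs' experience is mixed. Test for it by remeasuring light-off rates, burstiness, and whisker responses after calibration and after the final trial.

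For sessions that stayed stable, train separate cross-validated decoders for each condition, using identical units and equal trial counts. Compare accuracy within each mouse, remembering that partial suppression can miss a real contribution.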